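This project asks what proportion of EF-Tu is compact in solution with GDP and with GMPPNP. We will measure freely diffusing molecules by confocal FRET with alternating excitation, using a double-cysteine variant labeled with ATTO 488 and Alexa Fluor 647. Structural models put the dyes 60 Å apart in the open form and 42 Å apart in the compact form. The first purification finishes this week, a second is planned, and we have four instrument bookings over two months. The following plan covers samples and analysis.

All primary measurements will use freshly labeled protein that has never been frozen. Labeling once and thawing aliquots would be convenient, but this conjugate can gain a population at E = 0.9–1 even after flash-freezing in 25% glycerol.

From E = 1/[1 + (R/R₀)⁶] and R₀ = 53 Å, we expect peaks near 0.32 and 0.80. The spurious population could merge with the second. An artifactual fraction f makes a true compact fraction p appear as f + (1 − f)p, so a hypothetical 10% artifact would turn 25% into about 33%.

1. We will label a small batch shortly before each booking, preferably from recently purified protein. Working material will stay on ice in the dark, and only a backup will be frozen.
2. Before every measurement, we will incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, since measuring just after adding GDP overstates the compact fraction. We will dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA.
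3. We will record replicate never-frozen references with both nucleotides.
4. Every session will begin with GDP, whose mostly open population best reveals extra high FRET. Any thawed aliquot will need its own test, because one good tube does not vouch for another.
5. Among doubly labeled molecules, we will compare the fraction above 0.9 with the reference. An increase beyond the variation among fresh replicates will trigger new labeling. We will not trim those bursts, since some are truly compact.
6. We will confirm that GMPPNP shifts the population toward compact, then report fitted fractions from at least three measurements across two purifications.

The artifact's cause, frequency and size are not established, and neither is protection by nucleotide. Shelf life on ice is also unknown, so the controls will decide when a batch is retired.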